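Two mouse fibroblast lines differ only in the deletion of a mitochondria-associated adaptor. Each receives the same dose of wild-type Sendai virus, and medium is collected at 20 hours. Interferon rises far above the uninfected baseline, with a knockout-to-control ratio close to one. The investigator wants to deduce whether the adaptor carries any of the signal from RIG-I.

Most people would take the ratio as the fraction of signalling that survives deletion and conclude that the adaptor contributes nothing. But secreted interferon reflects viral RNA, viral antagonists and several host branches acting together. A ratio of one shows only that the remaining machinery suffices during this particular infection. The method follows from that.

1. Since the ratio depends on the stimulus, change the stimulus first. Compare wild-type Sendai with established C- or V-deficient strains at equal dose and time, as these can uncover a partial loss. Add Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA, which brings no viral proteins. Test MDA5 separately with transfected long poly I:C.

2. Since the signal branches, interferon can survive an NF-κB failure. Measure IL-6 with IFNα and IFNβ, beginning with leftover medium, and verify a deficit by NF-κB DNA binding or IκBα transcripts.

3. Since IRF3 can dimerise normally while IRF7 is impaired, assess both. Follow non-α4 IFNα transcripts and secreted protein over time. Sample early, as the transcript difference may invert by 24 hours.

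4. Since resting fibroblasts hold little IRF7, express it equally in both lines to measure phosphorylation. Stimulation degrades it, so a denominator taken at the same time would inflate the result. Use:

IRF7 activation at time t = phospho-IRF7 at time t ÷ total IRF7 at time zero.

5. Since cell lines can acquire incidental differences, restore the adaptor and retest with a revealing stimulus. Check also whether the knockout restricts viral replication less well.

Rescuable losses across several stimuli support a contribution, with leftover interferon suggesting a parallel route. Uniformly normal responses support dispensability in these fibroblasts without excluding redundancy.

The masking itself rests on limited work with one adaptor, and antagonism is a plausible but unproven cause. Its size cannot be predicted, so the comparison in step 1 has to be made.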